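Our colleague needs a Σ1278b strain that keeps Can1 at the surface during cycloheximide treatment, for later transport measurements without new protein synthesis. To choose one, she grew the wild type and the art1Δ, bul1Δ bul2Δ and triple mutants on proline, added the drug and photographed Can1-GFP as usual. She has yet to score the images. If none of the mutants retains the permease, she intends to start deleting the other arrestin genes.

**Review:** She should hold off on new deletions. On proline, even the triple mutant is expected to internalise Can1 after cycloheximide, so these images could make her reject a suitable strain. That expectation rests on sparse evidence, which her images can check. She should repeat the panel with 10 mM ammonium sulfate as the only nitrogen source, withholding arginine, lysine and histidine during growth and treatment because substrates can engage Art1. There, bul1Δ bul2Δ should retain Can1. Testing adaptors on proline calls for ammonium as the stimulus, in recycling-defective ypt6Δ cells.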